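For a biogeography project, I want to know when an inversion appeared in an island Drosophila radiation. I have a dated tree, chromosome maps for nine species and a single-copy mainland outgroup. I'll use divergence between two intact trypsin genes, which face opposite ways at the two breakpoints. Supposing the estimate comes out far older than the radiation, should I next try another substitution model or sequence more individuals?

**Best answer:** Both options refine the measurement without asking what it measures. A marker that existed before an event already carries some age when the event happens, and better precision cannot remove that head start.

Your trypsins may have been diverging side by side long before the inversion. You could then mistake an island rearrangement for one inherited from the mainland.

Breaking between tandem genes gives the same inverted pair as staggered-break repair. It is no rare coincidence, and the duplication could postdate your outgroup's split.

Turn next to the chromosome maps. Place the inversion between the ancestor of all carriers and their divergence from the closest noncarriers, allowing that ancestral polymorphism could make it older. Look for adjacent trypsins in those noncarriers, which would strongly suggest that duplication came first. Without structural evidence of simultaneous origin, plot the duplication separately and use it only as an approximate maximum.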